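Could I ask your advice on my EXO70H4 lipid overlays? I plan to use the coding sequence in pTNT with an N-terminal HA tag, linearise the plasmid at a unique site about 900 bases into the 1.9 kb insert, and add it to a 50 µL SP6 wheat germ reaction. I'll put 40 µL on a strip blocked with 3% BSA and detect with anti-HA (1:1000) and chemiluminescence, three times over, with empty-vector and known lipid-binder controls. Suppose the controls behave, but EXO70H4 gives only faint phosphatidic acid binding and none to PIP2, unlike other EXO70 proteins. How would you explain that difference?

Before invoking biology, look at what linearisation does to this template. Your cut lies inside the coding sequence, so SP6 polymerase will run off after about 900 of the 1,900 bases. The longest product will be roughly 300 of about 630 residues. The transcript also lacks a stop codon, so some product may remain on stalled ribosomes, lowering the soluble yield. Only plasmid that escaped digestion could give full-length protein.

The N-terminal HA tag hides this, because the fragment is still detected. What is lost is the C-terminal half, where the basic residues responsible for PIP2 binding lie in characterised EXO70 proteins. Faint phosphatidic acid binding could easily be residual electrostatic sticking by the fragment. BSA or wheat germ components might dampen binding, but a working positive control makes that a minor concern. Neither control tests whether EXO70H4 is intact.

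I would attribute the difference to truncation and conclude nothing yet about EXO70H4 specificity. Use circular plasmid, or cut downstream of the stop codon and poly(A) tract. Run some of the spare 10 µL on an anti-HA blot, where I expect roughly 35 kDa now and about 70 kDa once corrected, then repeat the overlays with full-length protein.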